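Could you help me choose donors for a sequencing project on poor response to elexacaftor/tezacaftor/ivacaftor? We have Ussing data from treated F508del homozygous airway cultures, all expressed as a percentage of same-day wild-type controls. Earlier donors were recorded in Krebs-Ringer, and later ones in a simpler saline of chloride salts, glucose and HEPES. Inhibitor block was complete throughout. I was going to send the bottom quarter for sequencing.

Hold the shortlist, because it may select for buffer. Your simpler saline lacks phosphate, which means lower rescued F508del current with unchanged wild-type current, so normalization leaves later donors looking worse.

Check the Krebs recipe, then remeasure donors, vehicle controls and wild-type in one solution containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on both sides, reducing KCl to compensate. Keep apical sodium, which the effect requires. Rank on 100 × I(corrected)/I(wild-type), using CFTRinh-172-sensitive currents. Do not rescale old values, since the size of the loss is too uncertain.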